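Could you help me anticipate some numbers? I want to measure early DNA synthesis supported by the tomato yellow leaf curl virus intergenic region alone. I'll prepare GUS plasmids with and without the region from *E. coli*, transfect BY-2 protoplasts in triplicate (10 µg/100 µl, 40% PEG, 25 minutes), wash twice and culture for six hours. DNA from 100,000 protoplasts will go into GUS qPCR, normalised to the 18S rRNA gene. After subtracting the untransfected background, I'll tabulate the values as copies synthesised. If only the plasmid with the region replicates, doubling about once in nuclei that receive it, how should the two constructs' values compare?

Let's start with what the GUS primers count, which is every copy of the plasmid, whether made in E. coli or in a tobacco nucleus. Untransfected cells contain no input plasmid, so subtracting them removes none of it.

How much input is there? For a plasmid of roughly 6 kb, 10 µg is about 1.5 × 10¹² copies. PEG leaves DNA stuck to membranes and in the cytoplasm, and two washes won't clear it. If just 0.1% ends up in our sample, we have 1.5 × 10⁹ copies. Now suppose, as a rough illustration, that half our 100,000 cells get 100 to 1,000 copies into the nucleus. One doubling adds 5 × 10⁶ to 5 × 10⁷ copies, or about 0.3 to 3% of the input signal. That is under a twentieth of a qPCR cycle.

Could we cancel the input using the plasmid without the region? We would need delivery, washing and degradation to match within about a percent, whereas separate preparations and transfections easily differ by tens of percent. Normalising to 18S corrects for the amount of plant DNA, but not for plasmid carryover.

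We should also question the doubling. The intergenic region supplies the origin, but rolling-circle replication needs the viral Rep protein, which BY-2 lacks, so synthesis by host factors alone may be lower still.

Even granting the doubling, we should expect two very large, nearly equal values, with a ratio near 1 rather than 2 and a control far above zero. We can't tabulate those as copies synthesised. We need to distinguish new DNA, for example by BrdU labelling and immunoprecipitation before GUS qPCR, with time-zero and unlabelled controls. DpnI digestion with an amplicon spanning several GATC sites is the usual alternative, but one round leaves hemimethylated DNA that DpnI can partly cut, and undigested input could still rival this small signal.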